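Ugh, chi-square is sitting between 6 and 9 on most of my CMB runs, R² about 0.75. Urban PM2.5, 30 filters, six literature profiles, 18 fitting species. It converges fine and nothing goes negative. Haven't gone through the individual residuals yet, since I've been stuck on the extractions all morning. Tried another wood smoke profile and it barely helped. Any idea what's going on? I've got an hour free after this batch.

My bet is that a few species are driving the misfit, because a source is missing or a profile doesn't match local emissions. Tight uncertainties could inflate chi-square, but scaling them all up wouldn't improve R², so they're unlikely to be the whole story.

Spend your hour on the residuals. Take five typical runs and list species with residual/uncertainty ratios beyond ±2, noting the sign. If related markers are consistently underpredicted, add their source, such as vegetative detritus for odd alkanes, coal for picene or waste burning for triphenylbenzene. If markers from one source miss in opposite directions, swap that profile. EC against hopanes is the classic case, pointing to the wrong mix of diesel, gasoline and smoking vehicles. Leave wood smoke alone unless its markers stand out.

If one species is always off, check its units, calibration and blank. Remove semivolatile or reactive species, such as light PAHs, alkanes below about C25 and oleic acid, from the fit. If the misses are scattered, check that uncertainties are realistic, around 20% for ambient organics plus a detection limit term, and that profile uncertainties aren't zero.

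Change one thing at a time, aiming for chi-square below 4 and R² above 0.8. If nothing gets there, merge similar sources and report the range across plausible profiles.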